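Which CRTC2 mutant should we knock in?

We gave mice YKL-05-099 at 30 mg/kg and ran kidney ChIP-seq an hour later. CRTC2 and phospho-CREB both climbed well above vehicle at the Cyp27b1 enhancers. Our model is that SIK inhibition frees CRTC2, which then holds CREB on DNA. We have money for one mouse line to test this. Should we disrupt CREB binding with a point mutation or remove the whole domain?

Best answer: Hold the order, because your phospho-CREB signal may have another source. SIK inhibition predicts CRTC2 recruitment with little extra CREB phosphorylation. In an animal, however, YKL-05-099 can raise parathyroid hormone (PTH), which activates protein kinase A and can lift enhancer phospho-CREB severalfold.

Measure serum PTH and the opposing hormone FGF23 from 30 minutes to 24 hours, including one and three hours. Labs differ on whether SIK inhibitors raise PTH acutely, so you need your own curve.

Then repeat both ChIPs with matched vehicles, YKL-05-099, injected PTH, and a structurally unrelated inhibitor such as SK-124, checking that it leaves PTH flat. Collect the PTH group at about 30 minutes, since its kidney signal can vanish by an hour.

If both drugs recruit CRTC2, that effect is probably on-target. If phospho-CREB rises only with PTH and the drug that raises it, secondary hormone signaling is likelier than stabilization. Potency or off-target differences could also separate the drugs, so confirm by blocking PTH signaling. Design the mutant if the phospho-CREB gain survives.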